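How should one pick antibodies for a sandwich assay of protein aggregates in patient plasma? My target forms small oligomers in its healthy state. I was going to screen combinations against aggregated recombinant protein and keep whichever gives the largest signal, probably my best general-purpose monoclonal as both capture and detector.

Choose by how well each pair separates real plasma, using about ten cases and ten controls. Purified protein cannot reveal plasma background. With p53, one conformation-insensitive antibody on both sides can win on recombinant aggregates yet leave controls nearly as high as patients. There, DO-1 capture with PAb240, which detects an unfolding-exposed epitope, discriminates much better.

Your target may behave differently, so include your same-antibody pair. Retain it if controls stay near the blank and the groups separate. If not, take the better discriminator, even with less signal.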